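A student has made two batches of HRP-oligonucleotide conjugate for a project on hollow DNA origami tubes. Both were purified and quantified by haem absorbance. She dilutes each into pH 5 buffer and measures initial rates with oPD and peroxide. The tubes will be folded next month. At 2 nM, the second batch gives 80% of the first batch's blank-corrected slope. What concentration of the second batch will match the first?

Each enzyme molecule makes coloured product independently, so at fixed substrate concentration the initial slope is v = aC, where C is the conjugate concentration and a is that batch's slope per nM. Equal slopes require a₁C₁ = a₂C₂, which gives C₂ = C₁a₁/a₂.

Another factor enters once HRP is hybridised inside origami and counted by DNA absorbance. The count then includes empty structures, and enclosure may alter turnover. Open tubes can be about fivefold less active per mole with oPD at pH 5, while HRP in well-loaded closed cages can turn over ABTS nearly ten times faster than free enzyme at pH 7.5. Findings are mixed, so such material needs its own check against free conjugate.

Here, however, the tubes have not been folded. Both samples are free conjugate, counted by their haem and measured under identical conditions, so ordinary proportion applies:

C₂ = 2 nM / 0.8 = 2.5 nM.

She should use 2.5 nM, with no allowance for origami, and confirm the matching slope on her next plate.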